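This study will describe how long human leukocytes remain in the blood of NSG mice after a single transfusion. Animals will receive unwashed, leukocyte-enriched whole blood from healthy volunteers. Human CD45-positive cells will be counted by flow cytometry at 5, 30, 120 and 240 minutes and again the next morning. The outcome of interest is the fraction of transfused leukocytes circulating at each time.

Use the injected mixture as the reference for all time points. Each dose will contain about 20 µl of washed mouse red cells with verified fluorescence. With L denoting human leukocyte events and T denoting these tracer events, the primary outcome is (L/T in blood) ÷ (L/T in the inoculum). Samples will be analysed without red cell lysis, which would destroy the tracer. Doses and body weights will be matched.

The 5-minute count cannot represent the full dose, because sequestration is already under way by then. For this product it probably marks a trough. Leukocyte values scaled to it are expected to increase, possibly severalfold within half an hour, with no visible dip beforehand. Calling those values survival would overstate the circulating fraction.

Raw and baseline-scaled frequencies will be secondary outcomes. Values exceeding 100% will be kept and, where the tracer is steady, interpreted as probable re-entry.

Support for this pattern is limited, so no peak height is specified. A pilot with frequent sampling from 1 minute will establish when the minimum occurs.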